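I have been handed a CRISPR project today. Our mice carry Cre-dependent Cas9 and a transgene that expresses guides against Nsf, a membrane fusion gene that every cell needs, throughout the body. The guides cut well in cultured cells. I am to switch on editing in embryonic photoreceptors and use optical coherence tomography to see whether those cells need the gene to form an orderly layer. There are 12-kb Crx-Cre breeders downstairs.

With guides everywhere, Cre alone decides where editing happens. The downstairs line also recombines in retinal pigment epithelium (RPE) and brain, so I could get whorled retinas in sick pups and wrongly blame photoreceptors. I will order the 219-kb BAC-Crx-Cre, which has no detectable RPE activity. With that driver, layering and growth can stay normal even when outer segments fail. Support comes from just one floxed gene pair, and RPE loss is not proven to cause whorls. Before scanning, I will check a tdTomato reporter cross for labeled photoreceptors and unlabeled RPE.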